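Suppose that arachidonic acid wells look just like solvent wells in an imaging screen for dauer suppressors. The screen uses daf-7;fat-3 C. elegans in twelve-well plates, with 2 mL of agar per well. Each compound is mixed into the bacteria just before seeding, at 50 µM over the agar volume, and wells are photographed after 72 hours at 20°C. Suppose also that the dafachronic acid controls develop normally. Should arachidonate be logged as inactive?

**Diagnosis.** This is the expected false negative for the free acid. Fed to this strain at this dose, it leaves dauer formation detectably unchanged, although methyl arachidonate lowers it. The ester may enter the animals more easily, or the acid may disappear from the lawn before it is eaten. Normal development in the dafachronic acid wells shows that the worms can be rescued, without establishing that any other compound reached them.

**Remedy.** Repeat those wells with the methyl ester. Each needs 50 µM × 2 mL = 0.1 µmol, or 1 µL of a 100 mM ethanol stock. For twelve wells, blend 12 µL into their pooled bacteria and dispense equal portions at once. Match the ethanol in the solvent wells, keep cholesterol at 13 µM, and image on the usual schedule.

**If the wells still match.** Run a dose series and assay washed animals for arachidonate or its products before excluding it.

**Record.** Mark the original entry as a result for the free acid only, and queue methyl arachidonate for the next plate.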